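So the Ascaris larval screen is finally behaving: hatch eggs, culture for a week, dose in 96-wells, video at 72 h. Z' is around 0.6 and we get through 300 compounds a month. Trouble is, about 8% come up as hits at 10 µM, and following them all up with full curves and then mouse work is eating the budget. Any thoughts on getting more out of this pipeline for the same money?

I'd add cheap triage, so only four or five of your 24 monthly hits get full curves.

1. Cluster hits by chemistry, dropping reactive compounds and known anthelmintic classes.
2. Retest at 10 and 1 µM in duplicate, prioritising those active at 1 µM.
3. Counterscreen on HepG2 cells, since general toxicity may explain many hits.
4. Run curves from fresh powder, seeking at least tenfold selectivity.
5. Check solubility, microsomal stability (migrating larvae need systemic exposure) and activity on later, host-reared larvae or abattoir adults. Culture can leave heartworm larvae stunted and oversensitive to drugs. That may not hold for Ascaris, so compare a few hits on cultured and host-reared larvae of the same age.
6. Test the best in mice at one dose, sharing controls.

First, apply the available filters to past hits to check you'd have kept your winners. If potent hits remain plentiful, screen at 2 to 3 µM instead, accepting the loss of weaker starting points.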